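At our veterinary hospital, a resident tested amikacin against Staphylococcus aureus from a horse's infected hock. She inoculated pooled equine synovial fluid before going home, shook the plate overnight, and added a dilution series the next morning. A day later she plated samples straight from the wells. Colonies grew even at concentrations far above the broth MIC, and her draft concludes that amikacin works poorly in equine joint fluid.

This conclusion treats one unmeasured aggregate size as representative of every infected joint. In shaken bovine fluid, S. aureus forms 5–30 µm aggregates in approximately 6 hours and visible clumps by approximately 9, so her overnight culture probably held clumps. These are realistic in horses, but microscopic aggregates may respond differently. Reported timings conflict, with some setups clumping within 1–2 hours, so she needs to check her own fluid. I recommend this repeat.

1. Choose target sizes. Inspect whole aspirates for clumps, then stain with SYTO 9 and measure each aggregate's widest span by confocal microscopy. Lacking aspirates, take 5–30 µm as a provisional microscopic target, since little evidence supports it.
2. Pilot this isolate and fluid pool in the assay plate at 10^5 CFU/ml, 37°C and 200 rpm. Take images at 6 hours and on either side.
3. Let size trigger dosing, which is the most important change. Treat one plate when most cells occupy target-sized aggregates and no clumps show, restarting with a shorter incubation if they do. Treat a second when clumps are visible. Add an equal volume of double-strength amikacin in synovial fluid directly to each well.
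4. Count spare wells at each dosing time. Because an intact aggregate can yield a single colony, first bath-sonicate for 5 minutes and digest with proteinase K (100 µg/ml, 37°C) for 30 minutes. Verify dispersal by Gram stain, and check counts against a resazurin standard curve.
5. Include broth and synovial fluid dosed at inoculation, both matched to that load, to separate the fluid's effect from that of preformed aggregates.
6. After 24 hours, centrifuge and read MICs. Disperse again and plate to find the concentration killing 99.9% of the load at dosing.

Poor killing must never be her sign that a culture was ready, because that assumes the answer. She should see results for both sizes before judging amikacin.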